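A pull-down assay is supposed to tell you whether two proteins stick together. Clip one residue from certain protein tails, and their partner, called 14-3-3, seems to let go entirely. But that residue also helps the cell add a phosphate needed for sticking. You've damaged two steps and charged the whole bill to one, as you can whenever a part has two jobs.

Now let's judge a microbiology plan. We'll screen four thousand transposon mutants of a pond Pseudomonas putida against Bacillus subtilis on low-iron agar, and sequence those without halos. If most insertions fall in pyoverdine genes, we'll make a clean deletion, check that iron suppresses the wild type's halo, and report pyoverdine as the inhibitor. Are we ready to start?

Notice that every test turns off the same pathway. That pathway is our clipped residue, and making pyoverdine is the job we know about. If it also supports another inhibitor, as the residue supports phosphate addition, all our tests will agree on the wrong answer.

And cells that can't make pyoverdine can lose a separate antimicrobial activity. We know that from one strain, and shared machinery is only a proposed reason, but it limits our claim to pathway dependence.

So extend the plan. Measure pyoverdine in every halo-free mutant, because one that still makes plenty argues that pyoverdine isn't enough. Look for the same split in different low-iron media. Then purify the compound, check it by HPLC, and put it on the original lawn at the levels our strain produces, alongside solvent and iron-loaded controls. If it gives a faint halo where the colony gives a broad one, keep looking for the inhibitor.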